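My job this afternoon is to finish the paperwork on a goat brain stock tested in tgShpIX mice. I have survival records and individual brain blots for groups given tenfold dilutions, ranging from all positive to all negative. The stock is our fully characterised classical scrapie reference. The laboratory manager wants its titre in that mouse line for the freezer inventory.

This stock's identity is already established, and only its titre is wanted. If I were naming an unknown, recipient effects would matter: BSE can give 21K in this line, so I would need individual band types and evidence of whether VRQ mice transmitted less efficiently than ARQ and bovine PrP mice. Here, either band size simply counts as infection. I will tally positives per dilution, calculate the 50% endpoint by Spearman–Kärber, correct for the amount inoculated, and record ID50 per gram in tgShpIX mice.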